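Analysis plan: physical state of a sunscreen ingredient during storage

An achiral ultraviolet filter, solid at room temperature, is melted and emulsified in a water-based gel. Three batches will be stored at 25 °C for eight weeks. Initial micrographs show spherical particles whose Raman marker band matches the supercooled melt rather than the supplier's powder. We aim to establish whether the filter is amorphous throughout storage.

The primary outcome will be crystalline order, measured independently of Raman. A marker band cannot exclude polymorphs absent from our references, and particles may crystallize while remaining spherical. Whether this filter behaves that way is unknown.

We will sample the surface, center and container wall of each batch on days 0 and 1, then weekly, recording pH. Undried samples will be examined immediately between crossed polarizers, rotating the stage and inspecting both particles and surrounding gel. Filter-free gel will serve as the blank. We will not rely on second harmonic generation, because an achiral compound may form centrosymmetric crystals that it would miss.

Raman spectra from the same fields, including 2850–3100 cm⁻¹, will be corrected for gel and compared with the melt and an average of five differently oriented crystals. Birefringence, shifts, new shoulders or particles too small to judge will prompt X-ray diffraction, performed wet where possible because drying can change the form.

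A sample will count as amorphous only with a full spectral match and no detected order. Results will be reported by batch, position and age.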